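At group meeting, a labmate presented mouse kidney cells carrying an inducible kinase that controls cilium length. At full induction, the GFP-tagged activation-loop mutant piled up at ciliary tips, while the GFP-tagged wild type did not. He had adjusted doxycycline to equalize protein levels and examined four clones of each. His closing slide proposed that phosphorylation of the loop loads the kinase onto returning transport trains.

The proposal is premature, because his controls cannot detect an effect that requires both GFP and the mutation. Equalizing cellular protein leaves tip concentrations free to differ, and weak GFP interactions might hold only the more concentrated fusion there, in every clone.

He should remake the pair with an unrelated monomer such as mCherry in the same construct design, then compare all four at matched expression. A pileup under both tags merits mechanistic work. One confined to GFP is a likely artifact and stays out of his model. Evidence on such artifacts is limited, so staining untagged mutant should settle any disagreement.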